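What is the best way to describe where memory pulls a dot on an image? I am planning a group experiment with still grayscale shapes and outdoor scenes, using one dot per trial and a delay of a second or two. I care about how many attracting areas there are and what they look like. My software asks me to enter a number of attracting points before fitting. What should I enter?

Skip that setting and measure the full density by serial reproduction. Launch about 500 chains per image from uniformly random spots. Allow one second of viewing and one of waiting, shift the image randomly for the answer, and forward each answer to a fresh member of the chain. Run about 20 generations, check that the distribution holds steady, and apply a Gaussian kernel of 0.025 of image size for shapes or 0.04 for scenes.

Whatever number you entered would cap what you could find. The dots actually gather in graded patches, which on shapes lie toward edges and vertices and outnumber the classic prototypes. For scenes, even 20 prototypes do badly.

Is this sure to work? With your stimuli and delays, you can rely on getting more detail than a prototype fit gives, especially for scenes. Chains also locate peaks more reliably from the same amount of data, though how broadly that advantage holds isn't established. They won't certify a number of attractors, because counts shift with smoothing and sample size. Go ahead with the chains, make the map your result, and put viewing time and smoothing next to any count.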